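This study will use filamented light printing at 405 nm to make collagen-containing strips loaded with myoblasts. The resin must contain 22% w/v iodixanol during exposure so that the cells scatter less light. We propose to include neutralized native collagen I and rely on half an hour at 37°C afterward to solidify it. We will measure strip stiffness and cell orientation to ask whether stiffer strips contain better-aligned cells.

The formulation must change before any strips enter the analysis. As little as 3% iodixanol keeps neutralized collagen I liquid through the proposed incubation. This is established for cell-free bovine collagen at 4 mg/mL in neutral PBS, and we will assume that our preparation is vulnerable. Longer warming is not a dependable remedy.

Ordinarily, we would set the collagen first, try soaking iodixanol in, and confirm that a spare gel held. Because printing requires index matching during exposure, we will use covalent crosslinking.

**Resin.** We will combine 0.3% highly norbornene-modified collagen, 2.5% thiolated gelatin, 22% iodixanol and 0.05% LAP photoinitiator, all w/v, counting the cell suspension in the final volume.

**Index.** We will estimate the index as 1.335 + 0.0016 × percent iodixanol, giving about 1.370, and check it by refractometry against a target of 1.37–1.375.

**Curing.** Exposure at 405 nm will start at 525 mJ/cm². The incubator cannot substitute for this step, because highly modified collagen does not heat-set even without iodixanol.

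**Initial mechanics.** We expect a storage modulus near 200 Pa from the cured neutral resin. Acidic resins without iodixanol are about five times stiffer, but they will not serve as controls for its effect. Although iodixanol can lower crosslinking efficiency, pH could also contribute to that gap.

**Final mechanics.** Printed gels lose about half their compressive stiffness after a day in buffer. We will therefore measure the final formulation in compression after equilibration, and report those values separately from storage modulus.

**Alignment.** We will measure each cell's angle to the strip axis at a fixed culture time and calculate one mean per strip.

**Interpretation.** The protein is mostly gelatin, so our conclusions will not extend to native fibrillar collagen. We will relate alignment to equilibrated stiffness and report the result for a crosslinked gelatin and collagen matrix.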